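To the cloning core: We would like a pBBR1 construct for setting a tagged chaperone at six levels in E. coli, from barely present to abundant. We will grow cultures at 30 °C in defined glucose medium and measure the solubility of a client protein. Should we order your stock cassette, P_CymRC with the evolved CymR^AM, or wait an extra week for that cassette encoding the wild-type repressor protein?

Thanks for the details. Your design depends on the bottom and middle of a response curve, whereas the stock regulator's attraction is that it reacts to low doses. These qualities can conflict. A protein altered to let go more readily on induction may also repress less well beforehand, and the alterations don't have to be in its DNA-binding domain.

With the stock cassette, your lowest sample would contain more chaperone than you intend, and the useful doses would crowd together. If a little chaperone is enough for the client, you could miss the dependence altogether.

We recommend waiting. On this backbone in E. coli, the evolved substitutions S110G and A171V increase uninduced expression and narrow the titration range. A171V contributes most, but we would revert both, restoring Ser110 and Ala171 while retaining P_CymRC and the codon-optimized gene. The product is called CymR^GV, despite having the wild-type residues, and it leaks less than either the evolved or the canonical circuit.

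When it arrives, test a solvent-only control and cumate from a few micromolar to about 200 µM, going higher if there is no plateau. Blot for the tag, including the uninduced sample, and choose your six levels from that curve.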